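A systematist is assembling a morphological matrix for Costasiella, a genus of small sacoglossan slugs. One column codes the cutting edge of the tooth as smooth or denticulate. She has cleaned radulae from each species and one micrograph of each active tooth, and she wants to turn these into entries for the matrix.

Teeth form successively and can differ, so an old descending tooth may carry denticles that the active tooth lacks. If d of N teeth are denticulate, one randomly chosen tooth misses them with probability 1 − d/N. Because d could be one, only complete coverage excludes them.

Therefore, examine every accessible, fully formed tooth in both limbs by scanning electron microscopy. Score each position as denticulate, smooth or unscorable, and report denticulate over scorable teeth per limb. Whether Costasiella varies this way needs checking. If it does, code both states and never separate species on that column alone.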